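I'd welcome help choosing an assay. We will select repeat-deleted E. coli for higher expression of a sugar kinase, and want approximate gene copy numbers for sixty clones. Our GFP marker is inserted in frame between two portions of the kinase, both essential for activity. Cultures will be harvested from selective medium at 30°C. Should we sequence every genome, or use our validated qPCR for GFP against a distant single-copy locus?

Counting a marker usually adds a requirement, because the marker must have been multiplied along with the thing you care about. Events that skip that step go unseen. With GFP beside a selected gene, duplications that need no repeat can leave it behind, and amplified clones then pass as single-copy unless the gene itself is measured.

That escape requires a useful copy of the gene without the marker. In your construct, any duplicated stretch containing both essential portions also contains the GFP between them. A stretch ending before GFP supplies no working kinase. Your qPCR is therefore already measuring the selected gene from within, and sixty genomes would be an expensive way to get the same estimate. Use the GFP qPCR, normalised to the ancestor as usual.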